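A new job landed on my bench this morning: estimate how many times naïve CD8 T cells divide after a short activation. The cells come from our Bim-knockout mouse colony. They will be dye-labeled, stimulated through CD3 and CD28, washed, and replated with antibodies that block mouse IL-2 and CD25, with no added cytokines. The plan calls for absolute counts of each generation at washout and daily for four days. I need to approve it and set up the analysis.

My first question is whether enough cells will be alive when division levels off. With ordinary human naïve T cells, blocking IL-2 after a brief stimulus causes so much death that late means become unreliable. There I would supply some IL-2 along with the blockers to keep the cells alive.

These cells lack Bim, though. Bim is a principal trigger of apoptosis when activated T cells lose cytokine support, so they should persist over my four days even after they stop dividing. Added IL-2 would have little to rescue, and a dose worked out for human cells with different antibodies would need its own validation. I'll approve the plan with blockade alone.

For each harvest, I'll convert the live count N_i in generation i to a cohort number, C_i = N_i/2^i, so that prolific families aren't overweighted. Mean division number is Σ(i × C_i)/ΣC_i, and I'll report its maximum over the time course. Plotting ΣC_i against the washout value will document survival from the same samples.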